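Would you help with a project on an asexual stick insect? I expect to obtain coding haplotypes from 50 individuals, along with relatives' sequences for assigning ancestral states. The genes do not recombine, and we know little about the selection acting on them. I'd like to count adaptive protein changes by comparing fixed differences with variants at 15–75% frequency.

In fully linked, simulated genes with frequent sweeps and many weakly harmful mutations, that window counts harmful hitchhikers as adaptive. Including all unfixed variants from 15% reduces the overestimate. Your insects could share the problem, but widening can also deepen an underestimate.

For both windows, calculate kA − kS × PA/(PS + 1), where k counts substitutions, P counts variants by derived frequency, and A and S mean amino-acid and synonymous. Bootstrap whole haplotypes and report both results. If your conclusion differs between them, simulate your population and choose the window that better recovers the true count.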